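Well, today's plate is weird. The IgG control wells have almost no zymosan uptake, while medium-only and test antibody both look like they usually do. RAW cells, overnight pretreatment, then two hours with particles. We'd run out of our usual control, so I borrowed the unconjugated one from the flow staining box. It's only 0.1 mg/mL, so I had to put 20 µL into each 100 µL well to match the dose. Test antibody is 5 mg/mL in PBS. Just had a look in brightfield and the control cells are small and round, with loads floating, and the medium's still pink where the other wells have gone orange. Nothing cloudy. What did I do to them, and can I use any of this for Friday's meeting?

You most likely poisoned them with sodium azide. Flow antibodies commonly contain about 0.09%, so your addition gave roughly 0.015 to 0.018%, or 2 to 3 mM, overnight. Azide inhibits respiration, and rounded, floating cells with pink medium suggest that they stopped growing or died. Check the vial or datasheet first.

Diluting the medium by about a fifth with buffer may have contributed, but shouldn't do this alone. Endotoxin fits poorly, since it usually makes RAW cells spread and acidify the medium.

For Friday, you can show test antibody against medium alone as preliminary data, stating that the IgG control failed through suspected preservative toxicity. Don't normalise to those wells, which would create a large false enhancement. This plate can't establish antibody specificity, so show earlier runs with a valid control alongside it. Photograph the wells today, and add a viability dye if they're still unfixed.

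For the repeat, which takes about a day once cells are plated:

- Use an azide-free, low-endotoxin matched isotype. A neighbouring lab doing in vivo work may have some.
- Match both dose and volume. Your 2 µg dose is only 0.4 µL of test antibody, so predilute both antibodies in medium and equalise the PBS across wells.
- To confirm the cause, include azide alone at the calculated concentration, and separate wells with 20 µL PBS. Damage only with azide would settle it.
- Start with fresh cells and check their appearance before adding zymosan, since washing today's cells won't make them a valid control.

If you can't find a clean isotype, exchange the borrowed one into PBS with a desalting spin column, sterile filter it and remeasure the concentration, as losses can be substantial at 0.1 mg/mL. That won't remove endotoxin or carrier BSA, and BSA would invalidate an A280 reading, so order a functional-grade replacement anyway.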